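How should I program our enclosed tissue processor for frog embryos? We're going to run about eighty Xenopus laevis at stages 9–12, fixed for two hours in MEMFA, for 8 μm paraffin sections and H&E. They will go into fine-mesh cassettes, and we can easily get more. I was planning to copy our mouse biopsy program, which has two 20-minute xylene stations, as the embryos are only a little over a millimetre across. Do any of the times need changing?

Best answer: The station to change is xylene. Small size and the familiar warning about brittleness both point you towards a short clearing, but that may be too little for yolk-rich early Xenopus embryos. Expect them to section better after a night in it. This comes from experience at the bench, and nobody has put a figure on the gain.

After 24 hours in 70% ethanol, program one hour of absolute ethanol, one hour of absolute isopropanol, 12–16 hours of pure xylene at room temperature, and one hour of paraffin at 65°C. Then embed and cut as planned.

Since you have plenty, start with a pilot. Dehydrate one batch together, and give several embryos your 40 minutes of xylene and several the overnight hold, with everything else the same. Have someone code the slides, then count intact sections per embryo. If both groups cut badly, look into dehydration and wax infiltration. Shorten the hold if it does worse, and pick the handier program if they tie. If overnight wins, save it as your embryo program.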